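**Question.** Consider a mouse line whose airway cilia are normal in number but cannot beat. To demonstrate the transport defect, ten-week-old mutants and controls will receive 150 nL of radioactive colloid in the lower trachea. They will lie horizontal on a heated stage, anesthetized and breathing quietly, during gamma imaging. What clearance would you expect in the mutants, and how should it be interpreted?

**Model answer.** The experiment inactivates one driver of a process, then asks only whether the process finishes. If a different driver can take over, the result reveals that driver's capacity. Yeast grown on proline shows the pattern: after cycloheximide treatment it internalizes a transporter even without the adaptors required on ammonium, by means still unknown.

In the trachea, each expiration also pushes mucus toward the mouth. I would therefore expect substantial clearance, inviting the false conclusion that beating hardly matters. Its size cannot be deduced, but it is known to reach about 80% of the control rate, although not consistently across laboratories.

That figure is not a background to deduct, because airflow dominates when cilia fail and adds little otherwise. To expose the defect, euthanize both groups before delivering tracer, keep them at 37°C, and deposit and image without delay. Compare slopes over the first five minutes, and check them against the breathing groups. Controls should keep most or all of their clearance, while the mutants should drop to about zero.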